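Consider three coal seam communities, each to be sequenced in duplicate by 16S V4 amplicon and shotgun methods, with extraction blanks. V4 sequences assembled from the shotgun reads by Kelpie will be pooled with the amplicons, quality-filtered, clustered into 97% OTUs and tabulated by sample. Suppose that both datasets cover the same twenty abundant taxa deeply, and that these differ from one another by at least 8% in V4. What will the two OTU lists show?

V4 is about 253 bases long, so a 97% cluster tolerates roughly seven or eight differences from its centroid, while your taxa differ by at least twenty. They should therefore stay separate. That tolerance could hide small Kelpie errors, since a sequence with one or two wrong bases would join the correct amplicon OTU. This limits claims about exact sequence accuracy, but the sequence would still be assigned to the right taxon. Changing the list would take many errors or a chimera, and deep coverage of well-separated taxa makes both unlikely to be common.

PCR bias and differences in effective depth could also separate the methods. With all twenty taxa deeply covered in both datasets, these should mainly affect proportions and the detection of rare organisms.

Expect the two lists to show essentially the same twenty abundant OTUs, in the samples where those taxa occur, with somewhat different relative abundances. The amplicons will probably add a tail of rare OTUs that had too few shotgun reads to assemble. The agreement is real at the 97% level. If you also want to claim base-perfect assembly, compare the Kelpie sequences with denoised amplicon variants before clustering.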